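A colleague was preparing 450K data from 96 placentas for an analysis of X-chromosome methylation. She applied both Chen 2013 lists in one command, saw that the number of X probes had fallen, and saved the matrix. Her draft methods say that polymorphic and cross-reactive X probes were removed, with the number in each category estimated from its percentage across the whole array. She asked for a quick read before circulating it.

The drop she saw came entirely from the cross-reactive list. Chen's polymorphic list contains nothing on X or Y, so her X data remain unfiltered for polymorphisms, and the scaled figure describes removals that never happened. She should join each list separately to the manifest and tally unique probes per chromosome. She should then refilter with a recent annotation that demonstrably includes X. With a minor allele frequency cutoff of 1%, something like 150–180 X probes should go. The revised methods should state that annotation's version, the cutoff and the counted losses.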